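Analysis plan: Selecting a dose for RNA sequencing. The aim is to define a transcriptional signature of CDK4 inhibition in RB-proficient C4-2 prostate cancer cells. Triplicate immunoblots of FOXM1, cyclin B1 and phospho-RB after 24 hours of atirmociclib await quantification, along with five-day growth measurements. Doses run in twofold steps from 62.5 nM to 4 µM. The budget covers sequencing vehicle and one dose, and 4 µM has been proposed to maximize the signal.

We will select the dose by the type of arrest it produces. Taking the highest dose could put other kinases' effects into the signature. Atirmociclib is only about 200- to 300-fold selective over CDK2 and CDK1, a margin that may run out at a few micromolar. Cells held in G2/M would retain mitotic gene products that G1 arrest depletes.

Each protein will be normalized to loading and vehicle, then plotted without a monotonic fit. We anticipate a mid-range trough and partial recovery of FOXM1 or cyclin B1 at 4 µM. Reproducible increases will be retained as data.

Before sequencing, we will measure DNA content at every dose and repeat the treatments in an RB-deficient line and with a more selective inhibitor. A dose will be ineligible if markers rebound, the G2/M fraction rises or RB-deficient cells respond substantially, however well it blocks growth. We will sequence the lowest remaining dose giving near-maximal phospho-RB loss and G1 accumulation.

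Because evidence for the off-target mechanism is correlative, exclusions will not be attributed to a particular kinase.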